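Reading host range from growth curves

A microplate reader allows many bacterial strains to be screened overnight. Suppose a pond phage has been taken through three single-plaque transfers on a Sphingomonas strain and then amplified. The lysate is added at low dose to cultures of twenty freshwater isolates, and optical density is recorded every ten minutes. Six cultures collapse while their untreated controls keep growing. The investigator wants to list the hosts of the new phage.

The only evidence that these wells received one kind of phage is the three plaque transfers. Unrelated phages can still share a stock after that treatment, though how often is unknown. A culture will collapse whichever one kills it, so the curves report the combined activity of everything in the tube. Replicate wells simply repeat the ambiguity.

The most important work is therefore on the lysate that went into the plate.

1. Sequence it and assemble the reads de novo. Inspect every well-covered contig, check reads across doubtful joins, and look for mixed bases, since close relatives can merge into one assembly.

2. Measure capsids and tails on many intact particles by electron microscopy. Look for size groups before averaging. Measure whole tails, because a contracted sheath can imitate a second particle type.

3. If there are two genomes and two particle types, find each tape measure gene. Choose the pairing for which tail A / tail B approximates gene length A / gene length B. This match is provisional and requires a difference well beyond measurement scatter. It cannot resolve similar tails or tailless phages.

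4. Plate lysate dilutions on each affected strain, since falling turbidity alone does not prove replication. Identify individual plaques by genome-specific PCR, with uninfected lawn as a control.

5. If the stock is mixed, try separating its members on different hosts. Verify each new stock and repeat its growth curves.

6. Confirm the bacterial identities, remembering that a partial 16S sequence may fit several genera.

One genome, one particle type and matching plaques across hosts justify assigning the list to one phage, although a rare contaminant could still be missed. Without those checks, report that the lysate cleared six cultures and that its purity was not independently confirmed.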